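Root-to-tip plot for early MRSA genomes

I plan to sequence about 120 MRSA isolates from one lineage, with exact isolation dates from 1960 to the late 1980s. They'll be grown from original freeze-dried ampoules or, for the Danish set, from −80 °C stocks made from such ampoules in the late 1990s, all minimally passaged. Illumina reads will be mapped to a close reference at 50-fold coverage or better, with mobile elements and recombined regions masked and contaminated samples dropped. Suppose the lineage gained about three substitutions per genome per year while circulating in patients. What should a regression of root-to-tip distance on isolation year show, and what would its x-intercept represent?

Root-to-tip distance counts the substitutions separating each sequenced culture from the inferred ancestor, wherever they arose, so it is worth asking whether storage could have contributed. Most substitutions come from replication, and freeze-dried or frozen cells are not dividing. Dried cells can accumulate chemical damage that becomes a mutation on revival, and picking a colony can fix it, but with minimal passage I would roughly expect zero to a few changes per isolate. The Danish stocks add only one brief round of growth.

Compare that with your signal. Three substitutions a year over nearly three decades puts about 80 between the oldest and youngest isolates. To erase that trend, cells would have to mutate in the ampoule about as fast as they did in patients. Every isolate would then have evolved until the day it was revived, giving a flat plot. Even five extra changes in the oldest isolates, tapering to none in the youngest, would lower the slope by only about 6%.

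Recombination and mixed cultures could also add distance unrelated to time, but your masking and filtering address both, and 50-fold coverage against a close reference should leave few false calls. Such noise would mostly produce scatter or isolated outliers, and would not create a steady rise if there were no clock.

With a sensibly rooted tree, you should therefore see a clear positive, approximately linear relationship, with a slope near three substitutions per genome per year, or roughly one per million sites per year. The x-intercept estimates the date of the most recent common ancestor of the sampled isolates, which should fall before 1960. For example, if the 1960 isolates sit about 45 substitutions from the root, it would be around 1945. That is not necessarily when methicillin resistance was acquired, although if all the isolates inherited one SCCmec insertion, acquisition occurred by that date.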